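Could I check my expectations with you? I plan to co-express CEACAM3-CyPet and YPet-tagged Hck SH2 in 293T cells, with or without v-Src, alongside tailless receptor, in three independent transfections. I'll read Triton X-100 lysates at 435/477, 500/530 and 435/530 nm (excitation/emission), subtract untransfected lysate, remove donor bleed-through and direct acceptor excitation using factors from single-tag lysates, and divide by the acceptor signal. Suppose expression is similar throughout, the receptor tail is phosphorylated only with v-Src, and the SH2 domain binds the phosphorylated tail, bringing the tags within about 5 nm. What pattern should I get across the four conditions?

The signal starts with a phosphorylated tail holding an SH2 domain, and that complex has to survive extraction. Triton should solubilise the receptor while preserving both fluorophores and SH2 binding. Some complex may stay in the pellet, dissociate on dilution or lose its phosphate, so use cold, concentrated lysates with vanadate and read promptly. These losses would shrink the signal, but given the binding you describe, they are unlikely to erase it.

At 435/530 nm you then collect true transfer, donor bleed-through and directly excited YPet. Your single-tag factors remove the last two, and with similar expression any residual error should be similar in all four samples. CyPet and YPet can also associate weakly, but dilution disfavours that, and it would not require both the tail and v-Src. Dividing by acceptor signal includes unbound YPet, which lowers the ratio without changing the ranking.

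You should get clearly elevated FRET only for full-length CEACAM3 with v-Src. Full-length receptor without v-Src and tailless receptor with or without it should share a baseline near zero. About 5 nm is close to this pair's Förster distance, so transfer should be readily detectable, although your result will be a relative binding index and not an absolute efficiency.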